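A hasty reader, seeing blood metabolites fall in rats whether vancomycin is swallowed or injected, would conclude that gut bacteria are uninvolved. Injection is supposed to bypass them. However, some injected drug may reach the intestine through bile, so subtracting that arm risks discarding a real microbial effect.

Fly anatomists face a related trap. They block a neuron's transmitter release with an enzyme and use a disabled enzyme as the control. The disabled form can nudge branching in the same direction, perhaps because it retains some activity, and a subtle change may disappear in the comparison.

Both controls partly imitate the treatment and so narrow the apparent difference.

**Exercise**

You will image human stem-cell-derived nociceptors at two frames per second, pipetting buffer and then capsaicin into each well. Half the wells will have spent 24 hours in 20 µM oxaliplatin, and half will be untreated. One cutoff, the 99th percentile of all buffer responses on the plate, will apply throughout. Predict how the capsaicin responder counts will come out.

**Solution**

The cutoff assumes that a sham addition yields only noise, so any real response to it will be treated as background. Like the injection and the disabled enzyme, buffer can act: oxaliplatin-treated nociceptors can respond to the fluid movement. Once more than 1% of all cells do so, the 99th percentile lies among real signals. Expect undercounting, with sensitization possibly obscured. Unlike the earlier cases, the damage also reaches the untreated group, because the cutoff is shared.

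Replace the percentile with each well's buffer mean plus three standard deviations, capped at a fixed noise boundary. Choose that boundary beforehand from pooled untreated wells, above their buffer noise and below clear agonist responses. Score capsaicin against the capped cutoff, and count buffer responders separately against the boundary itself. Finally, confirm that modest changes to the boundary leave your conclusion intact.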